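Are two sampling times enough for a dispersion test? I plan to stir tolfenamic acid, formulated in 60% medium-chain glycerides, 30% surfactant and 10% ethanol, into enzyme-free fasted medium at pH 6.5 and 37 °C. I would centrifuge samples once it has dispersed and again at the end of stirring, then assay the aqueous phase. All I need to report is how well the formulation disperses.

Yes, your dispersion samples answer that question. Extra early sampling matters when this kind of formulation is digested: within minutes of adding pancreatin, tolfenamic acid moves into dense oil and some precipitate, and the final reading may not be the lowest. Your medium contains no enzyme, so that digestion-triggered drop cannot occur.

Spin both samples the same way, assay the aqueous phase, and express the amount found as a percentage of the drug added. Go ahead with your two times and report the results as dispersion performance.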